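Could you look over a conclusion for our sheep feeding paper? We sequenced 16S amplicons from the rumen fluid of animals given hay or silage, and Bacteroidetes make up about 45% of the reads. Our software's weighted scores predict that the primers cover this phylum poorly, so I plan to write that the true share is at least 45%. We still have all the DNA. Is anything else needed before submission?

Hold back “at least.” A poorly covered phylum still gains read share if its local members amplify better than the sample average, so 45% could be too high.

1. Measure Bacteroidetes and total bacterial copies in those extracts by qPCR, with standard curves.
2. Divide 0.45 by the resulting Bacteroidetes fraction, then repeat using each animal's own values. Ratios consistently above one suggest inflation, and those below suggest loss.
3. Compare plain mismatch counts and your weighted scores against the outcome. Counts may predict better, although evidence is sparse.

Confirm important disagreements by shotgun sequencing, since qPCR also has biases.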